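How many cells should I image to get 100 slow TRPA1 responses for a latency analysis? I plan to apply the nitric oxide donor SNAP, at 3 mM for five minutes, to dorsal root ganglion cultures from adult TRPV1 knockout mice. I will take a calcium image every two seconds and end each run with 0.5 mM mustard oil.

**Accepted answer:** Your calculation needs the response rate of one protein in cells permanently deprived of another. Proteins often maintain their partners, so the normal rate may not transfer. In Legionella, losing an export adaptor leads to breakdown of a central secretion protein in older cultures, hindering even adaptor-independent cargo.

If TRPA1 needs comparable help from TRPV1, the 400 cells suggested by wildtype rates will be far too few.

TRPV1 knockouts can give only about 1% slow SNAP responders, despite responding to mustard oil. That implies 10,000 cells, but double knockouts give a similar rate, so you might be timing background. Support for this is limited, and results elsewhere with other agonists are mixed, so pilot both counts and amplitudes first. Include wildtype cells with TRPV1 acutely blocked by 1 µM BCTC, started three minutes before SNAP. Expect a little under a fifth to respond slowly. If that holds and the knockouts fail, plan on roughly 600 blocked wildtype cells, spread across several mice.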